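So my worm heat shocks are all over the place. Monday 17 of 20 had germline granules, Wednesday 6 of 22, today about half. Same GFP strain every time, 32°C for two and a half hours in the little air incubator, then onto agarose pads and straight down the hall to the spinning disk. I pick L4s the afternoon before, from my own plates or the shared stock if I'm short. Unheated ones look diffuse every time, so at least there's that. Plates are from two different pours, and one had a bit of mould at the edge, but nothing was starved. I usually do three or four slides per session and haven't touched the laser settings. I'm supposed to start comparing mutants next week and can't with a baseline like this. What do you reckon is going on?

My best bet is that the worms are getting different heat doses. Air warms agar slowly, so shelf position, stacking and agar depth all matter. Seal plates with Parafilm and submerge them in a 32°C water bath for your usual time, checking with a thermometer. If you must use the incubator, put prewarmed plates singly on a metal block and keep the door shut.

Next is the shared stock, so ask where it's kept. Germline GFP strains are often grown at 24 to 25°C to limit silencing, but worms raised that warm can fail to make large granules in the gonad core while their oocytes still respond. Crowding can change the response too. Use only your own worms, kept fed at 20°C for two or three generations on clean plates from one pour.

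Third is time to imaging. Granules dissolve during recovery, so your fourth slide may score lower than your first, while long spells under a coverslip can induce them. Stagger the shocks and finish each slide within ten minutes of leaving the heat.

To tell these apart, check your existing images against slide order and worm source. Then split one batch between bath and incubator on three days, with 20 worms each and an unheated control, scoring core and oocytes separately and blind. If only the bath is consistent, you have your answer. If both still wander, try 33°C and 34°C and take the mildest giving about 90% positives. Next week, run wild type alongside the mutants in every session.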